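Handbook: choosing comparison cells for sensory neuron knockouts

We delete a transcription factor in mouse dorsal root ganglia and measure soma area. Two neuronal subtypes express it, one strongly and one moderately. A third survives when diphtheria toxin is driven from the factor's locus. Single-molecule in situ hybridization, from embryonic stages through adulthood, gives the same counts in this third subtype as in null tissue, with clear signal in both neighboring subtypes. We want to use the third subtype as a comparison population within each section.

Use the third subtype as planned, and predict no direct effect of deletion on it.

1. File the hybridization images as your justification. Survival alone can mislead, because a weakly expressing cell may make too little toxin to die while making enough factor to depend on it. Here, a sensitive assay with working positive controls matches null tissue at every age, so that concern does not apply.

2. Identify each subtype with markers independent of the factor. Otherwise, mutant neurons that lose a marker could be mistaken for your comparison cells.

3. Sample the same spinal levels in mutants and control littermates, because the mix of neurons differs between ganglia.

4. Outline somas blind to genotype, and average by subtype within each mouse. The animal is the independent unit.

5. Count the neurons of each subtype, because selective loss can shift mean size without any cell shrinking.

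6. Report mutant minus control area for all three subtypes. If the third shifts too, examine tissue processing and indirect effects from its altered neighbors.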